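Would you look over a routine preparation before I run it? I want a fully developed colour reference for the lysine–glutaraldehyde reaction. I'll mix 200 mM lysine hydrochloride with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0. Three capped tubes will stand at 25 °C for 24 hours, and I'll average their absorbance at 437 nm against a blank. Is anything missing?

The large excess caught my eye, because piling on a reactant sometimes holds a reaction back. This one develops colour fastest near 50 mM lysine hydrochloride and considerably less quickly at 200 mM, probably on account of the added salt. That matters when someone needs to stop cross-linking within minutes.

To bias your reference, though, the lag would have to persist until you read the tubes. At your glutaraldehyde concentration, buffer and temperature, everything from 100 to 200 mM arrives at the same endpoint by 24 hours. You are working where a large excess does the job well. Make up the three tubes at 200 mM, leave them for the full day, and use their mean as planned.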